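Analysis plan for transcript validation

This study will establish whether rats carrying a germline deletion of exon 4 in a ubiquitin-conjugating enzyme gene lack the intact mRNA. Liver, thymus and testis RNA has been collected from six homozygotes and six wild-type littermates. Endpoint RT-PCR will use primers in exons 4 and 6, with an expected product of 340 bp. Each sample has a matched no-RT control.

A 340 bp product can arise from the gene itself or from a transcribed retrocopy, a reinserted spliced mRNA that retains both primer sites. True nulls can therefore show bands despite clean no-RT controls.

Before amplifying, we will search rat assemblies for intronless matches to the mRNA and record distinguishing bases. Products from both genotypes will be assigned by parent-specific restriction digestion, and several clones from any knockout band will be sequenced. Our criterion will be loss of parental product. We will expect empty knockout lanes only if no transcribed copy matches the primers.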